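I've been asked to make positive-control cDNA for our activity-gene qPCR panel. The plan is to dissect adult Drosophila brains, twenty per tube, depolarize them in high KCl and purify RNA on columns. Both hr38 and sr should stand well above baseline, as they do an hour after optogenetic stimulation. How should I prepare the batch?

My only guide to timing comes from a different stimulus. A deadline that suits a quick response can make a slow one look absent. Impaired bacteria-bursting enzymes get misjudged this way: they leave a suspension cloudy throughout a run designed for the normal enzyme, then clear it later.

So is KCl slow? In dissected fly brains it is, for unknown reasons. An hour would give me only about 2.5-fold for hr38 and 1.5-fold for sr, a feeble standard.

I'll harvest at 90 minutes instead. I'll keep the brains continuously in 85–90 mM KCl, with NaCl reduced equally, and then lyse immediately. Before aliquoting the cDNA, I'll check both markers against freshly dissected brains and brains held in saline for the same 90 minutes.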